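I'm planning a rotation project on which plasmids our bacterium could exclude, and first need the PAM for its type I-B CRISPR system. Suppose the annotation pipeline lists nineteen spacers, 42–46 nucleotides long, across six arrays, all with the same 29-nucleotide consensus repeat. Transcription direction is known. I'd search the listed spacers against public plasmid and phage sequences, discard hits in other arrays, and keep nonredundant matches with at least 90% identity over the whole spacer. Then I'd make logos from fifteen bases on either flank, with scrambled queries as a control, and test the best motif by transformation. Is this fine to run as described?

The overall logic is sound. Known transcription direction fixes orientation, discarding array hits keeps repeats out of the logos, and scrambled queries estimate chance matches. Nineteen spacers may yield few hits, but that would limit power without misleading me, and transformation provides an independent test.

The lengths bother me more. Type I-B spacers are usually in the middle to upper thirties, so 42 to 46 is long. A 29-nucleotide repeat is plausible on its own, but this subtype also has repeats of about 37. Moving eight bases from each spacer into the repeat would give a 37-base repeat and spacers of 34 to 38, which fits suspiciously well. A pipeline could make that mistake if one end of the repeat varies among the six arrays and only the shared core gets called.

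What would that do to the search? A perfect 36-base protospacer would match only about 82% of a 44-base query, so the 90% filter over the whole spacer would reject most real targets. Any survivors would have shifted boundaries. If the extra bases sat at the 5′ end, the true PAM would lie inside the supposed match and be missing from the flanking logo. Scrambled controls would reveal neither problem.

I think misplaced boundaries are more likely than not, although unusually long spacers remain possible, so I wouldn't run it on the listed sequences yet. First I'd align the raw repeat and spacer units within each array and look for nearly invariant bases at either end of the spacers. Any such bases should be reassigned to the repeat, after which the search, logos and transformation can proceed as planned. If both ends prove fully variable, the original list is fine to use.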